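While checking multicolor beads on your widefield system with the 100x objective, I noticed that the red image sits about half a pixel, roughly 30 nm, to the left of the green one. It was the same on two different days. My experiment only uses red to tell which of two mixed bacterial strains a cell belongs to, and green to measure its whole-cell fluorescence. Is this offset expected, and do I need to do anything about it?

Yes, that offset is expected, and you don't need to correct it for this experiment. A shift of 30 nm between channels is good registration for a widefield system. Small differences in filter and dichroic alignment, together with residual chromatic aberration, routinely produce shifts this size or larger. Getting the same result on two days suggests it is simply a stable property of the optics.

A typical bacterium is around 1 µm wide, so the shift is about 3% of its width and far below the roughly 250 nm resolution of the microscope. It won't move one cell's red signal onto its neighbor enough to confuse their identities, and it has no effect on the green intensity itself.

I'd draw the cell outlines from phase contrast if you have it, so both strains are segmented the same way regardless of brightness. Then measure background-subtracted red and green within each outline. The red values should fall into two clear groups, with your threshold in the gap. Leave out overlapping or poorly separated cells, since blur from a bright neighbor matters much more than this offset.

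The control worth your time is a check for bleed-through. Image cells carrying only the red label with your usual green settings and compare them with unlabeled cells. Some red proteins give a little green emission, which could make one strain look artificially brighter. If the two match, you're fine, and otherwise you can estimate that contribution and subtract it.

Registration would only matter if you later wanted to measure distances between red and green foci or do fine colocalization. In that case, you would fit a correction from beads across the field and apply it to the red coordinates. For now, note the offset in your records and carry on imaging.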